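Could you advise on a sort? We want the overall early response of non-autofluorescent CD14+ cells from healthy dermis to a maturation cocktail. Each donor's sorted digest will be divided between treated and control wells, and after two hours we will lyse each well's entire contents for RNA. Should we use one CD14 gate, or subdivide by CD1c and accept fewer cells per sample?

Most people would worry about donor variation, but each of your donors supplies both conditions. Comparing stimulated and resting cells under a broad gate does resemble a known trap, in which a changed mixture passes for a changed state. That requires some step to recover different members in the two arms.

Migration can be such a step: CD14+CD1c+ dendritic cells leave dermis while CD1c− macrophages remain. Findings are mixed, so people comparing digests with emigrants should check their own tissue and sort double positives from both.

Your wells start from one suspension, and you lyse everything in them. No cell has to crawl anywhere to be counted, so both arms contain the same mixture. Use the single CD14 gate, keep the larger yield, and analyse treated against control within each donor as the response of the whole population.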